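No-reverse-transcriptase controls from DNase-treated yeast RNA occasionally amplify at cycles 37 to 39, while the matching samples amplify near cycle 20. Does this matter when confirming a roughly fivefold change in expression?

No, that background is far too small to affect a fivefold change. A gap of 17 to 19 cycles means roughly 100,000 to 500,000 times less template in the controls, assuming good efficiency, whereas your change corresponds to about 2.3 cycles.

Sporadic signals that late usually come from a few surviving genomic DNA molecules, trace contamination or primer dimers. If you're using SYBR, glance at the melt curves and no-template controls, since a lower-melting peak suggests dimers. There's no need to repeat the DNase treatment. Go ahead with the analysis, and report that the no-RT controls were negative or at least 17 cycles later than the samples.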